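Dear colleague,

A step that helps in moderation can work against you when taken further, because another effect begins to dominate. Consider measuring the lipid sphingosine 1-phosphate in plasma. Gentle centrifugation leaves platelets, which inflate the value. Moderate spinning removes most of them, but long, hard spinning nudges it up again, possibly by squeezing lipid from red cells. A high reading can thus come from either side of the best setting.

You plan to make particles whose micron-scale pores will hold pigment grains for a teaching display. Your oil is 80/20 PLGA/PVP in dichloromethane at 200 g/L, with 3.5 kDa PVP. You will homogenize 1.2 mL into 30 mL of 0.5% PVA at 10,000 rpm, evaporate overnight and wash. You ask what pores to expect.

Your oil fraction corresponds to the spin, and at 4% you are at the far end. Some delay in hardening may let PVP domains grow, much as some spinning clears platelets. Too much delay may let PVP drain into the bath, although that account is untested. Expect small pores or none, and little room for pigment. You might then wrongly decide that PVP is a poor porogen.

Blood cannot tell us the right numbers, which belong to this formulation. Pores are submicron at 1% oil, micron-scale at 2–2.5%, and small or absent from 3%. Please don't retreat below dichloromethane saturation, about 1–1.5%, since that takes you out the other side. Divide your oil between two 30 mL baths, 0.6 mL in each, and check several washed particles by SEM before adding pigment.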